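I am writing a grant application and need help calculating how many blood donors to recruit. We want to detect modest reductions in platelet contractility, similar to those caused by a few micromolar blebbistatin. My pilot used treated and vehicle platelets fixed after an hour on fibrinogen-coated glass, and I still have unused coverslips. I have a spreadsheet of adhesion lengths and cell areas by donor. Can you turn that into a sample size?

Mild myosin inhibition loosens molecular packing but hardly alters adhesion length or cell area, so your spreadsheet would demand an enormous cohort. Repeat the pilot measurements, processing each donor's conditions together. Use STORM and DBSCAN for vinculin nanocluster area (expected to rise) and localisations per cluster area (expected to fall). Use STED for myosin IIA cluster intensity and background-subtracted integrated actin intensity divided by bundle width (both expected to fall). Prespecify one endpoint, and base the power calculation on its mean paired donor difference divided by the standard deviation of those differences. Existing evidence is thin, so check force on microposts too.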